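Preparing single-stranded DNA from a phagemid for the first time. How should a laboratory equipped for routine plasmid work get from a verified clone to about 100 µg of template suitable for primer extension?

Rescue it with M13KO7 helper phage from about 200 mL of culture, expecting roughly 0.5 to 1 µg/mL. First check the f1 origin's orientation, because only one strand is packaged and your primer must complement it.

Transform an F′ strain such as XL1-Blue or DH12S, as ordinary DH5α cannot be infected. Use CJ236 if you need uracil template for Kunkel mutagenesis. Grow a fresh colony in the full 200 mL of 2xYT with the phagemid's antibiotic at 37 °C in a 1 L baffled flask. At OD600 about 0.6, add about 5 × 10¹¹ pfu of helper. After an hour, add kanamycin to 50 µg/mL and shake overnight. In DH12S, infecting early or diluting afterwards can cut the yield sharply, because it tends to follow the number of cells initially infected. This varies between labs and strains, so compare small cultures before doing either.

Spin out the cells twice, add a quarter volume of 20% PEG 8000 in 2.5 M NaCl, and leave on ice for an hour. Spin at 10,000 g for 20 minutes, drain thoroughly and resuspend in 2 mL of TE. Extract twice with phenol-chloroform and once with chloroform, then ethanol precipitate. M13 spin kits avoid phenol, but you would need about ten columns.

Quantify using 33 µg/mL per A260 unit and run a gel, where a faint helper band is normal. Try an extension without primer to reveal self-priming by contaminating fragments, then freeze aliquots. If primed extension is poor, try anion-exchange purification. Use filter tips throughout, since M13 spreads easily to other F′ cultures.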